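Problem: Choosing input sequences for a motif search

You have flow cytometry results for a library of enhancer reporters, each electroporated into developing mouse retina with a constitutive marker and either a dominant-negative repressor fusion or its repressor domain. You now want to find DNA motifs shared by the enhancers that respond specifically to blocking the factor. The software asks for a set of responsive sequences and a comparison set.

First, measure an unrelated cell type's enhancer under both effectors, alongside your candidates and in their backbone. It must give countable signal and lie outside the factor's control, as must its cell type. Put significantly increased candidates in the responsive set only if their fusion-to-control fold change clearly beats this reference's in two independent experiments. Repressor fusions can inflate reporters generally, sometimes a few fold, even while enhancerless controls remain negative. Selecting by significance alone could thus fill your set with bystanders and dilute the motif. Because the inflation is poorly characterized, do not borrow a fixed threshold.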